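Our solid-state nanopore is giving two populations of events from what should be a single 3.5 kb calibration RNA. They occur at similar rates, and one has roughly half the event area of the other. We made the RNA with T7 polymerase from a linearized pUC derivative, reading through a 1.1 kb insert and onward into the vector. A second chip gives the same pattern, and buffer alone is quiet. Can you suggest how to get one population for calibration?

Most people would first filter out the smaller events or digest the plasmid again. Filtering may hide real RNA, and digestion cannot fix a stop within the transcribed sequence. Your transcript probably crosses the pUC origin, where about half of T7 polymerases can terminate.

Run DNase-treated RNA on a denaturing gel, and compare any short band with the distance from the transcription start to the origin. A length that lands inside the origin makes it the main suspect. Do this check because termination may vary with orientation and conditions, and pore capture rates need not reflect abundance.

Then replace the template. The quickest route is to amplify 3.5 kb of origin-free DNA, such as part of a long cDNA, with a T7 promoter on the forward primer. Amplifying your present vector region would retain the stop. Check that the amplicon has just one promoter, and test a small reaction on the gel for stops in the new sequence. Once it gives one band, return to the pore and calibrate.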